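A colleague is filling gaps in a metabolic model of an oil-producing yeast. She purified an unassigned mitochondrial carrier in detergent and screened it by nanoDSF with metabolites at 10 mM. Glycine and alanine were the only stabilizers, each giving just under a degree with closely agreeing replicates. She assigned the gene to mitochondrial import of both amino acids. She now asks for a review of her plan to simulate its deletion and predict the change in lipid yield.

The deletion forecast depends on the gene assignment, and that assignment is not yet supported. Glycine and alanine can raise the melting temperature of detergent-purified carriers by around 0.5–1°C at 10 mM even when those carriers transport something else. Close replicates cannot exclude this, because the stabilization is real. Two similar molecules may share the effect, and they can lead the ranking simply because the true substrate was never included. The simulation could therefore remove the wrong reactions.

Mark the gene as unassigned for now, and proceed as follows.

1. Recalculate the screen as ΔTm = Tm(with compound) − Tm(without compound), with errors drawn from independent purifications.
2. Obtain several carriers whose established substrates are unrelated to the hits. The dicarboxylate, phosphate and ADP/ATP carriers would serve. This is the essential addition to the work.
3. Measure both amino acids on every protein, including the target, at 10 and 50 mM. Keep buffer, detergent and lipid alike wherever possible. Titrating only the target would not help, as nonspecific shifts can also rise with dose.
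4. Refer each shift to that protein's own baseline and compare proteins at equal concentrations. Keep a compound if the comparison carriers stay within error or the target responds far more strongly. Avoid a fixed cutoff, since the background has been characterized in few carriers and may vary with detergent.
5. Test any survivor for transport in liposomes, because selective stabilization supports only binding. If reconstitution fails, look for genetic or metabolomic support.

Should the extra proteins be unavailable, the report should state that the shifts are compatible with nonspecific stabilization and that no convincing candidate emerged. A wider library is then the next experiment. If direct uptake does demonstrate glycine or alanine transport, that result takes precedence, and she can restore the corresponding reaction and run the deletion.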